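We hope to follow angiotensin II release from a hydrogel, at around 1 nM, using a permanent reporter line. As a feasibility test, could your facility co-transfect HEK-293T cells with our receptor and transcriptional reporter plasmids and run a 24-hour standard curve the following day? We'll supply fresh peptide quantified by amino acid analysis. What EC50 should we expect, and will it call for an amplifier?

An inaccurate peptide stock is the usual fear with potency measurements, but yours is independently quantified. We would look instead at the use of briefly transfected cells to forecast a permanent line. Newly delivered DNA is shared out very unevenly, which probably distorts receptor abundance and inducibility across the culture.

For this sensor, the pilot may well give an EC50 of order 100 nM, while stable cells can be subnanomolar. Your hydrogel experiment could thus look unfeasible when it is within reach. That gap is no conversion factor for your constructs, and optimising DNA doses cannot be trusted to close it.

We suggest ordering a pool with the receptor stably integrated, preferably with the reporter too. Send them in Sleeping Beauty vectors with different markers, and allow about ten days for selection. Cloning can wait. We'll test the pool in triplicate from 1 pM to 10 µM, fit its EC50, and check responses around 1 nM in your release medium. Please hold the amplifier decision until then.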